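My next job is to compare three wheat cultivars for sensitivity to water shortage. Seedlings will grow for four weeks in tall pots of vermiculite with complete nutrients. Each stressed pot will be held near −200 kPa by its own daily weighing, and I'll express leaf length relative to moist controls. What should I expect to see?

One might fear that bigger plants will end up drier, but each pot is adjusted separately. I do notice that I'm changing water supply by changing the state of the stuff around the roots. If that alters something else the plant responds to, two effects get recorded as one.

In loamy sand this would matter. Even loosely packed, it can harden from about 0.3 to 1 MPa over this range, and 0.75 MPa curbs wheat leaves and tillers with no lack of water, so the ranking may mostly reflect impedance. But that requires a medium that gains strength on drying, and vermiculite barely does.

I therefore expect any shortening of leaves to reflect water shortage, though I can't predict its size or the cultivars' order. I'll run the pots as planned, calculate each cultivar's stressed-to-control ratio, and read a clearly lower ratio as greater sensitivity at the seedling stage.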